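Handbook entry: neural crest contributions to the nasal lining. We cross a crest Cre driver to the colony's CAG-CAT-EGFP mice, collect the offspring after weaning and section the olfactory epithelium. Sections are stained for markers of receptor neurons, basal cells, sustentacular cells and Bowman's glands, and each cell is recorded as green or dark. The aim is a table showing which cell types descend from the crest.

1. Cross the same driver to ROSA26-lacZ from the outset. CAG-CAT-EGFP can leave receptor neurons dark beside labelled neighbours with either P0-Cre or Wnt1-Cre, whereas P0-Cre with ROSA26-lacZ labels a subset.
2. Cross each reporter to a germline Cre. At collection age, divide labelled cells by marker-positive cells for each type. Well below 100%, negatives are uninformative.
3. Confirm recombination at the stage when your driver acts, because the germline cross tests only expression. Trust negatives only after both checks pass.
4. Detect both reporters with antibodies, setting thresholds on Cre-negative tissue, because native fluorescence can miss weak expression.
5. Sample widely, since labelling is patchy. Tabulate by animal, cell type and reporter.
6. If reporters disagree, test sorted dark neurons by genomic PCR. A recombined allele indicates failed expression or detection, while an unrecombined one cannot exclude Cre exposure.
7. Check positives with a second driver and look for local Cre, since labelling records any Cre activity.

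Results vary between labs and the cause is unproven, so run these checks on our own stocks.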